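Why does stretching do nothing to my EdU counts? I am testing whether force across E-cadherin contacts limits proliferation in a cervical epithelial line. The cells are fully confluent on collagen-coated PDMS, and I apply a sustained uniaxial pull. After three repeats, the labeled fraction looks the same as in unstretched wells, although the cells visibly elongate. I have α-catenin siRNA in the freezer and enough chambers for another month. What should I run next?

Most people would add the siRNA and repeat the stretch, but you currently have no response for knockdown to remove. Stretch also loads matrix adhesions and can activate focal adhesion kinase (FAK), whose growth signal may offset inhibition from junctions. This can happen even with almost no visible focal adhesions. Block FAK first, and test the knockdown under that block.

1. Prepare four groups: vehicle, FAK inhibitor, inhibitor with control siRNA, and inhibitor with α-catenin siRNA. Give each both stretched and static chambers.
2. Culture at confluence for about 40 hours in normal calcium.
3. Add inhibitor two hours before stretching, including to static partners, and leave it in throughout. Begin with 10 µM PF-573228, then find the lowest dose that stops the FAK response while preserving attachment and countable labeling.
4. Hold 20% strain for six hours, then two more with 10 µM EdU.
5. In parallel chambers, image FAK phospho-Tyr925 at the basal plane. Confirm that stretch increases it and the drug prevents this. If neither FAK nor EdU responds, recheck strain transfer.
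6. Calculate R = stretched EdU fraction / static EdU fraction for every group and run. Compare log R across at least four independent runs.

If FAK was hiding a junctional brake, R should sit near one in vehicle, fall with inhibitor, and return toward one with inhibitor plus α-catenin siRNA.

For corroboration, activate RhoA without stretch and check that vinculin gathers at junctions rather than matrix adhesions. Inhibition should vanish in isolated cells or at about 40 µM calcium, although it may survive partial knockdown. Limit any blebbistatin control to about eight hours, since a full day can fragment nuclei.

Results vary between labs, and support comes from one carcinoma line without direct force measurements. Junctional load stimulates growth in some epithelia, so establish your own direction and confirm it with a second means of blocking FAK.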